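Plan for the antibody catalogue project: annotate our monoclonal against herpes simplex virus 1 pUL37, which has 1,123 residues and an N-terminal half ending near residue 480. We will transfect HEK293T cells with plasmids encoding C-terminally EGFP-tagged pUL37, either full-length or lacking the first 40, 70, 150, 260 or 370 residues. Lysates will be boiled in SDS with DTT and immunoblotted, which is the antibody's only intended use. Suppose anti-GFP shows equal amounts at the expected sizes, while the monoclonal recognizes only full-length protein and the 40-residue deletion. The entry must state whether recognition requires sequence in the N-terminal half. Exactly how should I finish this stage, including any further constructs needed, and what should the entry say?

The tempting reading is that the epitope lies between residues 41 and 70, and what I am taking on trust is that the sequence whose removal abolishes binding is the sequence the antibody touches. Could the epitope really lie in the C-terminal half? The best case is that the N-terminus supports a distant structure, or recruits an enzyme that modifies a distant residue. Boiling in SDS with DTT makes the structural explanation unlikely, although some local refolding can occur on a membrane. A covalent modification would survive boiling, but nothing here suggests one.

More to the point, would either explanation falsify the entry? I have to state whether recognition requires N-terminal sequence, and even an indirect requirement is a requirement. An isolated N-terminal fragment would test sufficiency, and finer deletions would narrow the boundary, but the catalogue asks for neither. Behaviour towards native protein is also irrelevant, since the antibody will only be used for blotting.

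Could the negative lanes be artefacts? Equal anti-GFP signals at the expected sizes rule out poor expression, gross degradation and failed transfer. The tag is at the same end of every construct, including both positives, so selective masking is implausible. A stray mutation might spoil one plasmid, but would hardly explain four consecutive negatives in a nested series. Those same negative lanes also show that the monoclonal is not simply recognizing EGFP or a host protein.

That leaves the boundary wording. The epitope could straddle residue 70, so I should not claim that it sits wholly within 41–70.

I will finish with the planned blots and make no further constructs. Given those results, I am confident in this entry: "Recognition on reducing, denaturing immunoblots requires sequence in the N-terminal half of pUL37. Binding is retained after deletion of residues 1–40 and lost after deletion of residues 1–70 or more."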